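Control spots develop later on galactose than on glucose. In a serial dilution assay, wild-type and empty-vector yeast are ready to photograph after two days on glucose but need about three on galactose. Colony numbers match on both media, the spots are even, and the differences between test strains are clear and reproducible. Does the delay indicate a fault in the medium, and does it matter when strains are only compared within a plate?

No, the delay is normal and does not indicate faulty medium. Two days on glucose and three on galactose is typical. Yeast grows more slowly on galactose, and cells coming from glucose also need time to escape repression and make the enzymes for galactose use. Matching colony numbers show that the cells plate equally well on both.

It does not undermine comparisons within a plate either, since strains of the same background all face the same change of carbon source. The glucose plate confirms equal loading, and the galactose plate shows the effect of induction, so they need not be photographed on the same day.

I would keep the protocol as it is, with a few habits for consistent scoring:

1. Photograph glucose at two days and galactose at three, and give both times in the figure legend. An extra galactose image at day four can help separate very sick strains.
2. Include the matching empty-vector control on every plate, since growth varies a little with plate thickness and age.
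3. Compare strains at a dilution where growth is not yet confluent, because slower strains catch up once the controls saturate.
4. If you quantify, normalise to the control on the same plate, then combine those ratios across independent transformants.

If you want to shorten the wait and currently preculture in glucose, growing the cells in 2% raffinose allows faster induction, although galactose plates will still lag somewhat. Faster induction can also strengthen toxic phenotypes, so make that change between series of experiments. With clear, reproducible differences already, you have no need to.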